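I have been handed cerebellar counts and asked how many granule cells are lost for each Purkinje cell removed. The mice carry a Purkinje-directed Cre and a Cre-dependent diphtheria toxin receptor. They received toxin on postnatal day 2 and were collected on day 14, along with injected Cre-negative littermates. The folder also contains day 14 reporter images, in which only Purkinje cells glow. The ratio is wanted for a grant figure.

My ratio only makes sense if the toxin spared the granule lineage, and day 14 images cannot establish that. Fluorescence can fade even though recombination lasts, and a little receptor is enough to kill. Any precursors hit directly would inflate my numerator.

So I first need reporter sections from day 2, with even dim cells listed as possible targets. Next I need stains for dying cells and microglia on each day through day 14. A wave of death could arrive most of a week after injection and be cleared before collection. I don't know the timing for this line, so I can't skip days.

I'll then count all layers in strips of equal width and calculate 100 × ablated / control against the injected Cre-negative littermates. My specificity controls must be populations that were dark on day 2.

If another population is labeled, I'll ask for a Purkinje lesion made without this driver and a separate lesion of that population. I can attribute the granule deficit to Purkinje loss if only the former reproduces it.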